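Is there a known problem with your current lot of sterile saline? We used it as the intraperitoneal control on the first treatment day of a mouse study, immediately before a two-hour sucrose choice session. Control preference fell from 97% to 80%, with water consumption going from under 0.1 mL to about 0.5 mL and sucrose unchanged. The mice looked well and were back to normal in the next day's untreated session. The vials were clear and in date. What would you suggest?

I can't confirm the lot's history here, so please send the lot number to the manufacturer's quality team and keep the vials. However, the likeliest cause is the injection itself. Even in well-handled mice, an unfamiliar intraperitoneal injection of normal saline can raise water intake in a short sucrose test while leaving sucrose unchanged, possibly through stress. Your extra 0.4 mL is enough to explain the fall in preference.

Inject vehicle before sessions on consecutive days, right up to the drug day, since the response can persist with alternate-day injections. Allow up to two weeks. A reasonable guide is three injected sessions in a row with water and preference back in their untreated ranges. Normal drinking on untreated days doesn't show habituation.

Also rule out dripping from the water bottles as cages were moved and opened for dosing. Inject first, return the cage to the rack, and only then fit the weighed bottles. Include two or three empty cages handled identically, and check whether a few leaky bottles drove the mean.

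Hypertonic saline would also cause thirst, so confirm that the label says 0.9% and nothing was added. If in doubt, measure osmolality, which should be roughly 290 mOsm/kg.

To separate these, compare this lot, another lot and a needle-only sham in one session before habituating, alongside the empty cages. Losses from empty cages indicate drips. Extra drinking with both lots points to the procedure, whether or not the sham does it too. If only this lot does it, stop using it and report it. Repeat the first treatment day after habituation if your design allows, keeping a vehicle group and analyzing both volumes, as the drug group may have been affected too.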